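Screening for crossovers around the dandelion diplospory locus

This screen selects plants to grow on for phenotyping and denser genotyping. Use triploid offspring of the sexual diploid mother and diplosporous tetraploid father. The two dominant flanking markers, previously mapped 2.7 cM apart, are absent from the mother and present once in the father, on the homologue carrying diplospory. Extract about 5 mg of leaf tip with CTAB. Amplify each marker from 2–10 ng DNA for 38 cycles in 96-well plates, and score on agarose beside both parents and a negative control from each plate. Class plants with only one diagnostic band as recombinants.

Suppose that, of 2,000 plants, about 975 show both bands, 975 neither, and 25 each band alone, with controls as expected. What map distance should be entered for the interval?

Follow the marked homologue through the father. Diplospory bypasses reduction on the female side, but his pollen still comes from meiosis with crossing over. Each diploid grain receives two of his four homologues, so the marked one reaches about half the offspring, as your counts show. A crossover between the markers separates them, and the mother contributes nothing that could mask either band. Both single-band classes therefore count as recombinants.

The real concern is that a failed PCR or stray band looks like a crossover, and plate controls cannot vouch for each well. A 1% dropout rate per marker would create about 20 false recombinants, which would matter. However, the previous 2.7 cM predicts about 54 true recombinants and you see 50, leaving little sign of any excess from error. The near-equal numbers with both bands and neither also argue against widespread extraction failure. Your denser genotyping will confirm the individual plants.

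Enter about 2.5 cM, from 50 recombinants among 2,000 plants, with a rough 95% interval of 1.8 to 3.2 cM. Correction for double crossovers is negligible at this distance, and the value agrees with the earlier map.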